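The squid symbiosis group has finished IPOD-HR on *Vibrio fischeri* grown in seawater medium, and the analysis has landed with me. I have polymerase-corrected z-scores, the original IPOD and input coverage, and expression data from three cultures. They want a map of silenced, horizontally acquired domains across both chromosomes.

Their islands may lie below zero. In *V. cholerae*, AT-rich acquired DNA overlapping H-NS is often depleted from the interphase, while positive domains are GC-richer and rich in metabolic genes. No enrichment cutoff would recover the depleted class.

I will call domains, negate the scores, reset the thresholds, and call again, keeping both sets. Negative domains must be poorly expressed and already visible in uncorrected IPOD versus input, because removing polymerase signal can produce troughs. They will be my leading H-NS candidates, pending binding or deletion evidence from this strain.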